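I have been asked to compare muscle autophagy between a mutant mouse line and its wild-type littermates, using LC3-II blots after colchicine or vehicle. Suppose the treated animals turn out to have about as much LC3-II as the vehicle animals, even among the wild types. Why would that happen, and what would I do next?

Colchicine normally raises LC3-II in fed muscle, often well enough to separate genotypes. But results vary from lab to lab, and sometimes fed mice show no rise. My genotypes could then look identical without my having measured flux in either.

Nobody knows the reason. Perhaps the block is partial and clearance keeps pace, an idea that remains untested, or perhaps basal flux is too small to see.

So I need a pilot in fed wild types before I commit any mutants. I'll inject 0.4 mg/kg colchicine or vehicle intraperitoneally once a day for two days, then blot the tibialis anterior alongside a loading control and a lysate known to contain LC3-II. That will tell me whether I have the problem, though not why.

If LC3-II clearly rises, I'll keep everyone fed. A mutant that fails to accumulate it beside responding wild types would then point to impaired flux. If the positive lysate is blank, I'll fix the blot. If the blot works and there is still no rise, I'll go over dosing, sensitivity and animal numbers. I won't try 0.6 mg/kg, because that can kill mice.

Once those checks pass, a missing rise means recording basal flux as unresolved and adding groups fasted during treatment. Fasting induces autophagy and restores accumulation in the tibialis anterior of males four to five months old. I can't assume it works or is tolerated in other animals, least of all old or frail ones.

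Fasted mice lose substantial weight, so I'll need explicit ethical approval, close monitoring, humane endpoints and free access to water. I want the shortest workable fast. Two days can reveal accumulation, and anything shorter needs its own pilot.

Every genotype and diet will get both colchicine and vehicle groups. I'll subtract vehicle LC3-II from colchicine LC3-II, compare genotypes within each diet, and write up any fasted results as induced flux.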